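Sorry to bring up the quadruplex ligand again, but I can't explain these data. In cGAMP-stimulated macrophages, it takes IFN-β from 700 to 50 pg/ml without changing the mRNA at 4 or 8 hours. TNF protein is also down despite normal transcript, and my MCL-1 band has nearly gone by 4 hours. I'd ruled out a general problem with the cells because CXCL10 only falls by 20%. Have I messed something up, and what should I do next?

I doubt you've messed anything up. My best bet is that the ligand inhibits translation generally. Two cytokines fall despite normal mRNA, and MCL-1 is so short-lived that it disappears within hours when synthesis stops. CXCL10 doesn't rule this out, because it can keep being translated during a global shutdown. That happens in monocytic cells transfected with G-rich DNA, though your ligand may act differently. CXCL10 may also have been made before the block took hold, or its assay may be saturated.

I'd work through it in this order:

1. Measure protein synthesis after 1, 2 and 4 hours of ligand, with and without cGAMP. Add 10 µg/ml puromycin for the last 10 minutes and blot for incorporation against total protein. Include vehicle and cycloheximide controls. A weaker smear would confirm the block.
2. Check cleaved caspase-3 and PARP in those lysates, and LDH in the medium. Apoptosis is the main alternative, although it could also follow MCL-1 loss. If Q-VD-OPh restores the cytokines, recheck mRNA and puromycin incorporation, since caspase inhibition can boost IFNB1 mRNA enough to mask a continuing block.
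3. Rerun CXCL10 at several dilutions. Next time, replace the medium at 4 hours, keeping treatments present, to measure only new release.
4. If translation is down, blot phospho-eIF2α and phospho-4E-BP1 to look for a stress response or mTOR inhibition, though shutdown can occur without either. Then titrate the ligand to see whether any dose lowers IFN-β while sparing overall synthesis.

Polysome profiling of IFNB1, TNF, MCL1 and CXCL10 would show whether CXCL10 escapes, staying on heavy polysomes while the others shift lighter. If incorporation is normal and the cells are healthy, the same experiment would test for selective repression.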